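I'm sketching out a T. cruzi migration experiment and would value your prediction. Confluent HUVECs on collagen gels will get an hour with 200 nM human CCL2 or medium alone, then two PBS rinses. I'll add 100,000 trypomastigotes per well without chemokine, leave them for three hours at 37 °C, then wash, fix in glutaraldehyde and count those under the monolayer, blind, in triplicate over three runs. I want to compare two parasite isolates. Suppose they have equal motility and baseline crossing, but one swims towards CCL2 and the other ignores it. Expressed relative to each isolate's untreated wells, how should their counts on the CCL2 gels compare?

CCL2 is a small protein, so during that hour some should pass the monolayer and soak into the collagen. Two quick rinses will clear the surface much better than the gel, leaving a reservoir that diffuses upwards. Diffusion over a millimetre takes roughly hours, so a fading gradient should be available for a useful part of your assay.

The endothelium sees CCL2 too, and I do wonder whether it could loosen the junctions. But both isolates meet identically treated monolayers, with equal motility and baseline crossing, so easier passage should raise both counts by a similar factor. To hide attraction, the barrier would have to become so open that nearly everything crossed anyway, which is implausible after this brief exposure.

So I expect the CCL2-responsive isolate to show the larger fold increase, rising above its untreated wells. The indifferent isolate should stay near one, or a little above if the junctions loosen. I can't put a number on the gap, but that extra increase in the responsive isolate is your measure of attraction.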